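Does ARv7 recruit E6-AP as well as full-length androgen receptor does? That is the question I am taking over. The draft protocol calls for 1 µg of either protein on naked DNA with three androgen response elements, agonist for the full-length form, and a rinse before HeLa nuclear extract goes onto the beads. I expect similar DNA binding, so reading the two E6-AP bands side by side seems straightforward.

The 1 µg of ARv7 stands out. Its best input may be near 0.25 µg, and at fourfold above its best it recovers less E6-AP, rinse or no rinse. Liganded full-length receptor tolerates about 2 µg, so this draft could make ARv7 look unfairly weak.

I will run full pulldowns at fourfold steps either side of 0.25 µg for ARv7 and 2 µg for full-length, including those midpoints and a blank without receptor. Each gets 2 µg of DNA, 1 mg of extract for 45 minutes and identical washes. I will blot E6-AP and retained receptor, extend any unfinished curve, and check a fall with another preparation.

Three independent comparisons follow, each on one gel with a shared-epitope antibody and a receptor-independent loading control. I will report absolute E6-AP and (E6-AP − blank) / retained receptor, then test differences by chromatin immunoprecipitation.

This approach is serviceable, without being established as more accurate than equal masses. I am replacing the fixed 1 µg with each isoform's peak or lowest plateau input.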